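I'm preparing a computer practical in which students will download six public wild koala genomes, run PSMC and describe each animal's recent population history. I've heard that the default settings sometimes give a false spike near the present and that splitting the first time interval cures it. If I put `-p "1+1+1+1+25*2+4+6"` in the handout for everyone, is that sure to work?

**1. Is the split certain to give the class spike-free curves?**

No. Among koala genomes, splitting gets rid of some spikes, leaves others standing and gives a spike to some genomes that had none under the default. A handout prescribing only the split could therefore hand a student the very artifact you hoped to avoid. With no unsplit curve beside it, that student would have no way of telling that the setting had introduced it.

**2. What should the handout ask students to run?**

Have them prepare one input file per koala and use it three times, altering only the interval pattern. They should use `-p "4+25*2+4+6"` to keep the four most recent intervals together, `-p "2+2+25*2+4+6"` to divide them into pairs, and `-p "1+1+1+1+25*2+4+6"` to separate them fully. They then plot that animal's results in one graph and search for any lone interval that is far higher than the adjacent ones. A hill several intervals wide is not grounds for rejecting a curve. If the session is too short for all these runs, compute them beforehand and distribute the output.

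**3. How should students decide what to report?**

When all three graphs tell the same story with no spike, they keep the default. When a spike shows up in some runs and not others, they attach no history to it and choose that koala's least spiky curve. Tell them that this is a usable way to choose, with no proof that it comes closer to the truth than giving every animal the same pattern. When a spike stays throughout, they look into data quality and mark the period as unresolved unless another method backs it up.

Each report should state the rule, name the pattern chosen for each koala and include the rejected curves. Give credit for a claimed difference between two koalas only when the student also shows it with both animals under the same pattern.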